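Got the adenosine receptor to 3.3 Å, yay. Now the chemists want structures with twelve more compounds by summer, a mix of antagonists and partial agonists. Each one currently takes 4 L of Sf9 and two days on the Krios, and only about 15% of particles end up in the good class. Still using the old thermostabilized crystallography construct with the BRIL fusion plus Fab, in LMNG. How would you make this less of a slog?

I'd stop making one prep per compound. Purify one large batch in a weak, exchangeable antagonist such as theophylline, add Fab and freeze aliquots. Wash out the theophylline while adding each compound at 50 to 100 µM, keeping DMSO around 1% or less. Pilot this with your solved ligand.

Then cut the microscope time:

- Keeping 15% isn't unusual, but inspect the rejects. Empty micelles call for less LMNG and tighter SEC cuts, and free Fab for repurifying the complex. A wobbling Fab suggests flexible BRIL junctions, so try local refinement on the receptor before recloning.
- Rank compounds by thermal shift and solubility, and screen grids on a 200 kV scope.
- Collect with beam image shift, process live against your existing map plus junk classes, and stop once the pose is clear. Aim for a day each.

Before scaling up, measure all twelve affinities against your construct and wild type. Thermostabilizing mutations usually favor one state, and BRIL in ICL3 blocks G protein coupling, so partial agonists could give misleading pocket contacts. Run the antagonists now while preparing a receptor without those modifications, with the appropriate mini-G, for the partial agonists.

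If this is A2A and your construct crystallizes, consider soaking the antagonists into theophylline cocrystals in lipidic cubic phase. One synchrotron shift could cover the set, often near 2 Å.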